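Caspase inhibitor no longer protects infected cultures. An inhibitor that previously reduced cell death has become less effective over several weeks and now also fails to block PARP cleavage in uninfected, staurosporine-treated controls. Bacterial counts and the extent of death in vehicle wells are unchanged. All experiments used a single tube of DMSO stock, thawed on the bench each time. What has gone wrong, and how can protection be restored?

The inhibitor stock has most likely degraded. DMSO absorbs water whenever a cold tube is opened, and repeated thawing encourages hydrolysis or precipitation of peptide inhibitors. Failure against staurosporine places the problem outside the infection, while unchanged death in vehicle wells argues against a shift in the cells.

Dissolve fresh powder in newly opened anhydrous DMSO, typically at 10 to 20 mM. Store single-use aliquots tightly capped with desiccant at -20 or -80 °C, and let each reach room temperature before opening. Dilute into warm medium just before use. For Z-VAD-fmk, 20 to 50 µM added an hour before infection is usual. Match DMSO across wells, ideally at 0.25% or less, and replenish the inhibitor after washes or medium changes.

Before another infection, compare old stock, new stock and vehicle in cells given 1 µM staurosporine for about four hours, or your established exposure, alongside untreated cells. If only the new stock blocks PARP cleavage, discard the old tube. A DEVD-based caspase activity assay gives a quicker answer if you have one.

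If fresh stock also fails, check the dilution calculation and look for precipitate, then try 10 to 20 µM Q-VD-OPh, which is more potent and better suited to long incubations. Repeat any experiments from the period of declining protection, since they may underestimate caspase involvement, and include a staurosporine control with each new batch.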